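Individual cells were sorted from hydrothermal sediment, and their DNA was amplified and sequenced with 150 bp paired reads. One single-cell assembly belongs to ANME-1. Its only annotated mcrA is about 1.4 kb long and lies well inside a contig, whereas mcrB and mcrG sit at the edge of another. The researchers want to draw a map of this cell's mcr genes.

Sorting a cell removes the need for binning, but repeats longer than the sequenced inserts remain hard to assemble. Suppose the chromosome holds mcrBGA and a highly similar, shortened mcrA. Their shared sequence forms a branch in the assembly graph. If the operon contig stops there, its mcrA remnant may go uncalled. A map drawn from annotations would then wrongly show mcrA as having left the operon.

Work backward through those events. Translate everything beyond mcrG in all six frames and compare it with complete ANME-1 McrA, using nucleotide alignment for a tiny remnant. Examine both flanks of the annotated gene for XerC/XerD-type integrases, the short copy's usual neighbors. Then align both sequences to a 1.7 kb reference. Halves of one gene complement each other, whereas separate loci repeat positions in different surroundings.

Given a remnant and the integrases, draw a probable interrupted operon plus a truncated copy. Amplification distorts depth, so rely on junction reads. The precedent comes only from metagenome bins, which makes PCR confirmation worthwhile.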